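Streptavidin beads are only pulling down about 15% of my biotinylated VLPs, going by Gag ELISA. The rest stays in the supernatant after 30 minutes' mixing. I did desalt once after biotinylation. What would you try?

I'd remove more free biotin first. One desalt can leave enough to occupy the beads, and it reaches them much faster than VLPs do. Add two more desalting passes, use a proper SEC column, or dialyse overnight with three buffer changes.

Next, give binding more time and surface, since particles diffuse slowly and quoted capacities are for much smaller molecules. Try three to five times more beads for two hours at room temperature or overnight at 4 °C, in PBS with 0.1% biotin-free BSA. Use 1 µm magnetic beads if you can, as much of the streptavidin in agarose is out of reach. Leave out detergent if the VLPs are enveloped.

To tell the causes apart, put the leftover supernatant on fresh beads for 30 minutes. Much better capture means the first beads were saturated. Another 15% or so suggests slow binding, while almost none suggests the remaining Gag lacks accessible biotin.

In that last case, assuming NHS chemistry, relabel with fresh NHS-PEG4-biotin at 0.2 to 1 mM, around pH 8, without Tris or glycine. A longer PEG spacer can help on crowded surfaces. Also run the ELISA with and without detergent, because a strong signal without lysis suggests free Gag or broken particles, which SEC should reduce.

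If capture still stays low, the biotin may be mostly on co-purified vesicles, which can take amine labels far better than enveloped Gag VLPs. Image permeabilised particles with fluorescent streptavidin and a Gag stain, and if the two rarely coincide, try a genetically displayed surface AviTag.

Include unbiotinylated VLPs as a background control, and lyse directly on the beads so that you can check bound and unbound Gag add up to the input.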